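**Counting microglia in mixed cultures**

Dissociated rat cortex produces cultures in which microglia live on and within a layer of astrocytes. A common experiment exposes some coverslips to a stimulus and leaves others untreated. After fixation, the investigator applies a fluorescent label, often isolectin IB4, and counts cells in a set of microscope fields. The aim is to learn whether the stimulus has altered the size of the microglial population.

A population count needs a label that detects cells in every state. IB4 may fail this requirement because round, activated microglia stain strongly, whereas ramified cells can merge with the astrocyte background. If half the microglia are ramified, up to half may go uncounted. Untreated cultures usually suffer most, which makes activation resemble growth. A more permissive threshold brings in the background as well.

Instead, immunostain every coverslip for Iba1 or CD11b, titrating until thin processes are clear in untreated cultures. Counterstain nuclei and image at least ten random fields per culture at constant settings, without consulting the lectin channel. Total density is the number of nuclei in antibody-positive bodies divided by the area imaged. Reserve IB4 for reporting what fraction of those cells are round and lectin-bright.

This caution rests on qualitative co-staining of mixed rat cultures, and IB4 may perform adequately in sections or purified cultures. To test a preparation, score untreated, double-stained coverslips by lectin alone, then uncover the antibody channel and calculate the proportion detected for each shape.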